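Read an international table of heart attack mortality quickly, and you may credit the lowest figure to the best hospitals. Yet a country that bills emergency department deaths as outpatient visits drops them from its inpatient records. Its figure improves because of who was left out.

A chemist can be fooled by weighing a solvent extract of bacterial surfactant. At a badly chosen pH, a layer forms between solvent and water and probably traps much of the product, so a good culture looks unproductive. Paperwork and chemistry have no mechanism in common, but each has removed part of the answer before the measuring starts.

Try that on a different problem.

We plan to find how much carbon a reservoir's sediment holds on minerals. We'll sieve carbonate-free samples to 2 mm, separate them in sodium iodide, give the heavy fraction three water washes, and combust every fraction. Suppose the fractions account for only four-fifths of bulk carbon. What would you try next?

Ask what leaves before the instrument sees anything. Waste that carries analyte makes a total too small, however good the instrument. Here the washings stand where the emergency deaths and the middle layer stood, and we risk undervaluing the minerals as a carbon store. The statistician must restore the missing records, whereas we can decline to discard anything at this step.

We know from topsoils that washing after a sodium-based separation mobilises organic matter, and that three washes forfeit approximately a tenth of total carbon. Sediment may behave differently, so test it with paired samples. Use iodide confirmed to hold no C or N. Wash one pellet and measure carbon in its washings. Dry the other unwashed at about 50 °C, grind it whole, and calculate its pool from its mass with the salt. If washing is responsible, the unwashed pool should be larger by about the amount in those washings. In that case, prepare the whole series unwashed.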